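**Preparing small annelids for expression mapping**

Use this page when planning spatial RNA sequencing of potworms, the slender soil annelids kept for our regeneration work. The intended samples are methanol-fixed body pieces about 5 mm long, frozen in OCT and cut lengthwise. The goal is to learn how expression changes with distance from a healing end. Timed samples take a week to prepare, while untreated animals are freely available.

1. Stain fixed pieces briefly with hematoxylin before freezing, so that you can see them in the block.
2. Re-embed a few spare pieces onto flattened OCT on the chuck. In methanol-fixed Brugia malayi, this leaves RNA integrity about the same and, by bench experience rather than counts, makes intact longitudinal sections easier to get. Aligning only the block face probably leaves the specimen tilted. For annelids, this is a starting point of unknown benefit.
3. For the transfer, try this untested approach first: shave the bed flat, preserve the head angle and chuck rotation, trim off old OCT, then position and cover the piece. The aim is to keep it parallel to the cut.
4. Have one operator alternate between these pieces and matched original blocks at 8 µm, counting intact full-length sections. Alternating balances changes during the session.
5. Compare RNA integrity numbers in duplicate, pooling sections from 2-3 pieces per extraction, because thawing can degrade RNA.
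6. Re-embed the timed samples if the spares give more intact sections with similar RNA integrity, and otherwise cut their original blocks.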